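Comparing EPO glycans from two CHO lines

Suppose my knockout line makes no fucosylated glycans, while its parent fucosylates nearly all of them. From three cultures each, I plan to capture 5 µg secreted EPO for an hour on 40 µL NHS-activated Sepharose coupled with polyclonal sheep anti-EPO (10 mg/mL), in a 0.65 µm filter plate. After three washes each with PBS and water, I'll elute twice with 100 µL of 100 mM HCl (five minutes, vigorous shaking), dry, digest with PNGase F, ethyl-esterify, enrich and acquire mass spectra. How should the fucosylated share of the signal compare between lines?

If I imagine all three knockout cultures showing convincing fucosylation, I need a source of fucose shared by every preparation. The sheep antibody is the obvious candidate, because its Fc glycans are largely core-fucosylated and PNGase F would release them alongside those of EPO. Agreement between cultures would not expose that.

How much would have to escape? The beads carry 400 µg of IgG, or roughly 5 nmol of glycans, while 5 µg of EPO carries roughly 0.5 nmol. Allowing for half the EPO being recovered, a 0.1% antibody leak would contribute about 2% of the glycans, and a 1% leak about 17%. Making the knockout look even half fucosylated would take around 5%.

I don't expect losses that large. NHS coupling forms amide bonds, often several per antibody, which withstand brief exposure to 100 mM HCl. Disulfides keep the antibody chains together, six washes remove loose material, and the filter retains the beads. Trace leakage is plausible, particularly from fresh resin, but it should leave the contrast intact. It would also be recognisable as small, poorly sialylated biantennary glycans among EPO's larger, sialylated ones.

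Could I instead lose fucose from the parent? Acid can remove it, but substantial cleavage generally needs heat or prolonged exposure. With short elutions and prompt, cool drying, sialic acid is the more vulnerable residue, and losing that does not change whether a glycan counts as fucosylated.

I therefore expect nearly all of the parent's signal to be fucosylated, and the knockout's share to be near zero, perhaps with a few percent background at most. I would pre-rinse the resin with acid and check any residual fucosylated peaks against an EPO-free bead elution before interpreting them as incomplete knockout, but the planned comparison should show the difference clearly.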